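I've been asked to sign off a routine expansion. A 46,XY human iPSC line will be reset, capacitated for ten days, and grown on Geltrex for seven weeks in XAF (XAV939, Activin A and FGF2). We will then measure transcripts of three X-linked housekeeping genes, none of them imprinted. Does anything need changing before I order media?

Everyone asks about resetting erasing imprints, but none of our targets carries one.

I'm more interested in the long stretch where we keep the capacitation inhibitor and assume the cells stay as they were. A state acquired under a treatment can still decay under it. Female cells illustrate this, because their restored inactive X erodes in XAF, losing XIST and its H3K27me3 domain, while E8 preserves it better for reasons unknown. With a female line I'd choose E8, or risk inflated X-linked readings.

Erosion requires an inactive X to start from, however, and this line is 46,XY. Its only X is already active, so there is no silent copy to reawaken. I'll order the XAF and sign off the plan unchanged.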